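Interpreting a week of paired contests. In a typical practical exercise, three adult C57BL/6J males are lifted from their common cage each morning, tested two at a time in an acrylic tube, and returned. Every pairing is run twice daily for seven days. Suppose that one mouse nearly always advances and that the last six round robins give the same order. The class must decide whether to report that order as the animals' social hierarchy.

Such records arise when animals bring a shared history into the apparatus. Mice that feed, rest and compete in one cage develop relationships there, and a brief confrontation in the tube reveals who yields to whom.

Matters are different when individually housed strangers encounter each other nowhere else. Their wins often reverse throughout the first week, probably for want of territorial experience. Those animals should complete a round robin of home-cage intrusions before being ranked.

The three males here go back to the same cage every day. Staged encounters are therefore unnecessary, and the conventional reading applies. Count the victories in each round robin, placing the mouse with two first, the mouse with one second and the mouse with none third. Six matching round robins exceed the working requirement of four, so the class can report the hierarchy.

Stability has not been equally good in all laboratories, and students should check their own records against chance, under which a pair's winner repeats half the time. That comparison belongs in the report alongside the ranks.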